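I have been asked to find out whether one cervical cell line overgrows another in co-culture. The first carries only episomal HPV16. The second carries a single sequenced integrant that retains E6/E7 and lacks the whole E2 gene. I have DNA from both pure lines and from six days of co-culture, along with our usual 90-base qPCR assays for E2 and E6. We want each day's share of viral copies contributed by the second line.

Is one short E2 target enough? It fails when breakpoints are unknown, because a break elsewhere in E1 through L1 leaves its signal untouched. For patient samples, I would cover that region with 1–2 kb amplicons. Here, though, the integrant I am counting has lost all of E2, so none of its copies can pass as an episome. Extra amplicons would add nothing.

I will run the usual assays with their own standard curves, include both pure lines as controls, and report the share as 1 − E2/E6.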